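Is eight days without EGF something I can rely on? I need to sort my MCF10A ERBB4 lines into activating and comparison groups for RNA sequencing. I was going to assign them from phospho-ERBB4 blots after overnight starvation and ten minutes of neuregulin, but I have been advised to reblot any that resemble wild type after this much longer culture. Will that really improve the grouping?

Yes. In MCF10A cells it reveals the increased phosphorylation of S303F, E452K and L798R, all of which pass for wild type after the pulse. Your original scheme would put such variants in the comparison group, so treat pulse matches as "undetermined". Keep 10% serum throughout the eight EGF-free days, run cultures with and without 50 ng/mL neuregulin-1β, and include wild type and S303F. Blot phospho-ERBB4, total ERBB4 and actin to separate activation from abundance. Add lines with raised phospho/total ratios to the activating group, and use wild type as your sequencing reference.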